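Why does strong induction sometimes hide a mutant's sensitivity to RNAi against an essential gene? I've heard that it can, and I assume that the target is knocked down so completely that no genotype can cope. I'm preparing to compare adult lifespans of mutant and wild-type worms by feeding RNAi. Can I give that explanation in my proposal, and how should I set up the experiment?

You can offer it as the leading hypothesis, but the observation is firmer than the mechanism. On rrt-1 RNAi, adult gcn-2 mutants and wild type die about equally early with 1 mM IPTG, while with 0.25 mM the mutants are roughly 10% shorter-lived. Weaker induction may well leave some target activity, giving a protective gene the chance to matter. It is also possible that a small gap persists at 1 mM and gets lost in run-to-run variation.

The sensitivity at 0.25 mM holds for two gcn-2 alleles and for krs-1 RNAi as well. Its disappearance at 1 mM concerns rrt-1 and a single allele, so let your own strains and clone decide the dose.

1. Grow the RNAi clone and the empty-vector bacteria. Induce separate liquid cultures of each with 0.25 and 1 mM IPTG, then seed the plates.
2. Place age-matched adults of both genotypes on all four foods. Use about 100 worms per group, spread over several plates, and run all eight groups together so that dose is not confounded with run.
3. Score survival on the same schedule for every group.
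4. At each dose, divide each genotype's mean lifespan on RNAi by its mean on empty vector. This distinguishes sensitivity to the knockdown from a strain simply being short-lived.
5. Subtract the mutant's ratio from wild type's, and compare that gap between doses. Be wary if 1 mM sharply shortens both lifespans and the curves lie together.
6. Repeat with fresh cultures, judging each dose by how well it separates the genotypes. A useful dose can still be harsh: krs-1 RNAi at 0.25 mM costs wild type more than two-fifths of its life and still reveals the gcn-2 defect.

Write both concentrations into the proposal, and commit to 0.25 mM for the remaining work if it consistently gives the clearer separation.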